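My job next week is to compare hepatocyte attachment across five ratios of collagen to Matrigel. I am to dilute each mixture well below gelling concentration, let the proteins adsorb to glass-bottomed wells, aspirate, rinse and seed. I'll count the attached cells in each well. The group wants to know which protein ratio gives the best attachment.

Could changing the ratio also change the stiffness these cells feel? That would be a real concern if I were casting gels. Dilute oligomeric collagen blended with equally stiff Matrigel comes out softer at 50% and 75% Matrigel, so for a gel series I would need the storage modulus of both ingredients and every blend.

Here, though, I am rinsing away everything except an adsorbed film. No bulk gel forms, and the glass sets the stiffness at all five ratios. Whatever causes blended gels to soften, it will not soften the glass. Rheometry on these proteins would describe a material that my hepatocytes never touch.

So the ordinary attachment assay is the right one. I'll use a single Matrigel lot, coat and rinse all wells alike, seed equal numbers of cells and count replicate wells. I'll label the conditions by the ratio in the coating solution, since that is what I control. I will go ahead without rheometry and read differences in attachment as effects of the coating.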